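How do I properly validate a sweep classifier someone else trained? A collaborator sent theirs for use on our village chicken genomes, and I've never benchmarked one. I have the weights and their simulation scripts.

Test it on fresh simulations that resemble your chickens, since accuracy under its own training assumptions says little about your data.

1. Read the scripts for demography, mutation and recombination rates, and sweep strength, age and final frequency. Confirm that sample size, phasing, window size and feature processing match yours.

2. Reproduce their reported performance with new seeds and about 1,000 replicates per class. This catches software and preprocessing problems.

3. Simulate plausible village chicken histories, including bottlenecks, structure and commercial introgression. Include partial sweeps, the high recombination of microchromosomes, and your own missingness and filtering. A model trained only on completed sweeps can label centred partial hard sweeps as linked, probably because they resemble a fixed sweep's flanks. This may not hold for yours, so score them separately to check.

4. For each scenario, examine the confusion matrix and power at a fixed false positive rate, using at least 10,000 neutral replicates. If 1% of windows are sweeps, 80% power with 1% false positives makes over half your calls wrong.

5. Compare real and simulated feature distributions, for example by PCA. Scores are unreliable where real windows fall outside the simulations.

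6. Check known loci such as TSHR and BCO2, provided the selected haplotypes are common in your birds, and see whether calls track poor coverage or low recombination.

If only the false positive rate is off, recalibrate the threshold. If power is poor or the features don't overlap, retrain with their scripts and your parameters, keeping a separate test set. If it misses partial sweeps, add partial hard and partial soft classes, plus a linked class for each.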